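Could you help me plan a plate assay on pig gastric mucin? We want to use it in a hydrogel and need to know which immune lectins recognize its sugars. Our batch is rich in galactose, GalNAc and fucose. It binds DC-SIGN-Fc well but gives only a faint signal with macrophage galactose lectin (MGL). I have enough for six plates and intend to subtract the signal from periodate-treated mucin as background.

That subtraction could give MGL a negative value and lead you to dismiss real sugar recognition. Periodate needs vicinal diols, so 3-substituted galactose and GalNAc survive, and damage to outer sugars may make them easier to reach.

Predict each receptor separately. Strong DC-SIGN binding should fall if it depends on terminal fucose, whereas faint MGL binding could rise. Exposure is an unproven explanation for such gains, and your mucin may behave differently, so test it as follows.

1. Compare native mucin, mock-treated mucin and several periodate doses, using uncoated, blocked wells as background.
2. Add a PNGase F digest and a matched undigested sample. Expect little change, because the enzyme leaves O-glycans.
3. Probe the coated material with labeled lectins of several specificities to see what survives.
4. If MGL binding rises, run other Fc-tagged receptors on that preparation and MGL on an oxidized nonbinding glycoprotein. A selective gain argues against stickiness.
5. Reduce residual aldehydes, then confirm that EDTA and free GalNAc suppress binding to the oxidized mucin itself.

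Report both treatments as partial modifications.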